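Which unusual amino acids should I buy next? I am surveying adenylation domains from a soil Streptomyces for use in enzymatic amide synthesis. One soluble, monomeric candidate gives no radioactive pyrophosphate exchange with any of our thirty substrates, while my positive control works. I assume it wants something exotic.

Retest the thirty you own first. An enzyme that makes adenylate but hardly runs backwards is invisible to exchange, whereas hydroxylamine captures the forward product. Incubate 10 µM enzyme, 5 mM substrate, 10 mM ATP, 15 mM MgCl₂ and 150 mM hydroxylamine overnight at pH 8. Develop with acidic ferric chloride and compare absorbance at 540 nm with controls lacking enzyme or substrate. Verify hits by the intact mass of a carrier-containing construct, keeping substrate and ATP near two equivalents so that repeated loading doesn't obscure the single-residue shift. If trapping also fails, consider new substrates, folding and boundaries.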